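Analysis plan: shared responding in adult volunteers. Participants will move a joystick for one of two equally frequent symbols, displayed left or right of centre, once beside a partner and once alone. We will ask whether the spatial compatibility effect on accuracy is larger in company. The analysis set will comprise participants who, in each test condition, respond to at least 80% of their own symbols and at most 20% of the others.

A solo control fails when subjects respond on every trial, fixing accuracy at 50% and the compatibility difference at zero. Capuchins without go/no-go training do this, and show a solo effect once trained. Because results differ between labs, the deciding check is the subjects' own withholding rate. Our analysis set already supplies it: everyone included withholds selectively at test, so no zero is forced.

We will fit the standard binomial mixed model, with compatibility, condition and their interaction as fixed effects and participant as a random effect. The interaction will be the primary test.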